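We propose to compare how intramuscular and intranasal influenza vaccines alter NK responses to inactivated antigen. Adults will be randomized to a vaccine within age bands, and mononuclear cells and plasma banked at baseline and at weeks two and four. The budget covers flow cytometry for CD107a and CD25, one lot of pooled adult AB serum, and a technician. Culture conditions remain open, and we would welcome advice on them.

Many reviewers would ask whether younger volunteers will favour the spray, but randomization removes that concern.

My question is whether standardizing the cultures would overwrite something the intervention is meant to alter. When an active component of each sample is exchanged for a uniform substitute, the measurement tends to describe the substitute, and real differences shrink.

Using the budgeted serum throughout would exchange each volunteer's antibodies for the pool's anti-influenza IgG. That already supports CD107a and CD25, so both might change very little in either arm, and the vaccines would be declared equivalent. CD25 offers no independent view of T cell help, as its induction here requires IgG and type I interferon but not measurably IL-2. The evidence varies among laboratories, which makes a pilot worthwhile.

Please specify two assays. Measure antibody-mediated CD107a by placing baseline and week-two plasma on the same baseline cells with split antigen for six hours. Analyze each vaccine separately: increases can follow intramuscular vaccination and aren't expected with the spray. Unexplained decreases also occur, so check the direction again with week-four plasma.

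Measure cellular change by IFN-γ after 18 hours in 10% intact or protein G-depleted serum from your one lot, and stratify by cytomegalovirus serostatus. In the pilot, confirm that IFN-γ survives depletion and falls with IL-2 neutralization, while CD107a and CD25 fall with depletion.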